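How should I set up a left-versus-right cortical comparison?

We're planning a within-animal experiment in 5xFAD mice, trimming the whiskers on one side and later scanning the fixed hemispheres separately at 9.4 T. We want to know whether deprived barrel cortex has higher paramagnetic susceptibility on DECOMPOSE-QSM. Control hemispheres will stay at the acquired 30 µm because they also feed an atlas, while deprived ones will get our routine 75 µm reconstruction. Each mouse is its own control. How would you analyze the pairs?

Put both hemispheres at the same voxel size first. Pairing handles variation between mice, but your reconstruction difference would point the same way in every pair. In fixed 5xFAD cortex under these conditions, downsampling and reprocessing makes the paramagnetic component (PCS) rise and the diamagnetic magnitude fall. A paired test could then find a convincing increase even if trimming did nothing.

1. Crop the k-space of both hemispheres identically to reach 75 µm, preserving the field of view.
2. Run the whole chain on each, from unwrapping through background removal and inversion to decomposition. Binning the completed atlas maps skips that chain.
3. Outline corresponding barrel fields and remove prominent vessels and artifacts.
4. To measure the shift, also process the controls at 60 and 90 µm and compare both components with their 30 µm values in identical regions.

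Any bias that depends on plaque size or load survives matching, so check whether the sides differ there. Keep the fine maps for the atlas, and run your paired test on deprived minus control PCS at 75 µm.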